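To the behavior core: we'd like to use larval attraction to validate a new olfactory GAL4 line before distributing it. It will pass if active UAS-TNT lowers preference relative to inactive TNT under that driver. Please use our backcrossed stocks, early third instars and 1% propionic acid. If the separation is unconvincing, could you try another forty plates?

Your pass criterion assumes that the responder does nothing until the driver acts. Where a responder has a phenotype of its own, even a dead activator can pass such a test, and extra replicates make that more likely. Here you might distribute a useless GAL4 line on the strength of its TNT partner.

The active strain apparently can cut attraction without a driver, for reasons still unproven, even when backcrossed and when 1% saturates the wild-type response. The inactive comparison is therefore not enough.

We'd spend those plates on a dose pilot. Please send both TNT lines crossed to background, plus the driver with inactive TNT. We'll find the lowest concentration that draws all three strongly and similarly, trying 5% among others, then run all four genotypes there. Your line should pass only if driver with active TNT scores below both driver with inactive TNT and active TNT alone.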